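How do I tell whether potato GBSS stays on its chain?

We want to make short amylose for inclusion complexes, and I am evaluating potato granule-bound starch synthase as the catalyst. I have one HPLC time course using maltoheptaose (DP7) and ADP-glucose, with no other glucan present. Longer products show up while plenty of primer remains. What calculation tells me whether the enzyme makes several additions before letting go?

Most people would fit a Poisson distribution and call any surplus of long chains processivity. That assumes all lengths react equally fast, which is risky with DP7. The barley enzyme looks distributive on shorter primers, lets DP7 build up, and appears processive from around DP8, where its rate roughly triples. Such a jump can by itself triple the early share of twice-extended products.

That threshold is inferred from one enzyme's product profiles, so find out what potato does. Assay every length you can obtain at the same subsaturating molarity. Then run two time courses, one with maltotriose and one with a primer at or above any jump, trying DP8 to DP10 first. Use 5 mM primer and 7.5 mM ADP-glucose, and discard samples taken after the donor runs out.

Put your relative rates k into dc(n)/dt = k(n−1)c(n−1) − k(n)c(n) to predict molar concentrations c without retention. Compare both reactions with that prediction at equal glucose incorporation. An extra early tail suggests processivity. Confirm it by checking that the long primer's share of multiply extended products extrapolates above zero at zero conversion.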